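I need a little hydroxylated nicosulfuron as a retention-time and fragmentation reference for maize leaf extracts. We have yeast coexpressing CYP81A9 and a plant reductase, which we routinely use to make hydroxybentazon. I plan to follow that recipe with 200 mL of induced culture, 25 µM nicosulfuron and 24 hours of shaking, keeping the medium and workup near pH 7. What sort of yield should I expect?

The usual concern with a sulfonylurea is acid hydrolysis, which your neutral medium and workup take care of. I'd look instead at the transfer of a living-cell recipe from one starting material to another. Knowing that the catalyst accepts both doesn't tell you that the cell admits both, and a molecule that stays in the medium won't be converted by an enzyme inside.

CYP81A9 certainly hydroxylates nicosulfuron. Nevertheless, yeast that convert bentazon can give no detectable product from 25 µM nicosulfuron in a day, while membranes from the same yeast do the job. Poor uptake is probably responsible, though it hasn't been measured. Your yield may well be too low to see, and you could waste weeks rebuilding a perfectly good strain. Whether different feeding conditions would help is unknown.

Use the culture to make microsomes. Lyse it cold with beads, clear at 10,000 × g, and pellet at 100,000 × g. Set up several 100 µL reactions, each with 250 µg of protein, 200 µM nicosulfuron and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. Incubate at 28 °C for 20 to 120 minutes. Your reference is the m/z 427 peak that rises above no-NADPH and empty-vector controls, confirmed by accurate mass and fragmentation.

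If you later need other metabolites, choose the format afresh. Pinoxaden and clodinafop can behave the opposite way, so follow a microsomal blank on those with 24-hour feeding beside empty-vector yeast.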